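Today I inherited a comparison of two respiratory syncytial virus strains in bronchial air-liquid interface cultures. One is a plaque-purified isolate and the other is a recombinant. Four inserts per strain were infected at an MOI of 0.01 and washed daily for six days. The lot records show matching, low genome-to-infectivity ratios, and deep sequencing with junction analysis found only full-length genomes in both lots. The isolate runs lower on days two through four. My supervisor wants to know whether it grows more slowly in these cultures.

An isolate trailing a recombinant makes me ask what else was in the inoculum. When one stock carries more defective interfering particles, equal infectious doses are unequal treatments. Those particles compete with intact virus and can induce interferon, so a sound strain can look weak at 0.01. With uncharacterized stocks of different histories, I would want a dose series reaching down to 0.001.

Here, though, the lot records answer the question. Sequencing looked for the junctions that defective genomes leave and found none, and neither lot has excess genomes for its infectivity. These are the direct checks I would have ordered after a suspicious dose series. I have no reason to spend more inserts on that explanation, so I will analyze the experiment as designed.

1. I will confirm from the bench sheet that the inserts came from one batch, that the back-titrations agree and that every insert became infected.
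2. I will convert titers to log10 values and plot each insert separately. Readings below the detection limit will be treated as censored rather than entered as zero.
3. I will fit strain, day and their interaction, with a random effect for insert. Six washes of one insert are repeated measurements, so I have four replicates per strain.
4. I will estimate the difference between strains over the rising part of the curve, with a confidence interval. Late titers can converge as susceptible cells run out, so agreement at the plateau would not cancel an earlier gap.
5. I will adjust any day-by-day comparisons for multiple testing, and include the lot measurements in the methods.

If the estimate supports a slower rise, I will tell my supervisor that the isolate grows more slowly under these conditions. I will state the dose and the culture donor, since those define what we tested.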